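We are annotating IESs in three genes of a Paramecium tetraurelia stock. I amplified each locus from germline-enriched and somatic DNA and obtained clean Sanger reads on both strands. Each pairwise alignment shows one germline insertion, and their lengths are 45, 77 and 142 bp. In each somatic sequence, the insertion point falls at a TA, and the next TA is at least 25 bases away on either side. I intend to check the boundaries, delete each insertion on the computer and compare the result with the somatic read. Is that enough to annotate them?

Yes, that approach suits these loci. It runs into trouble when two IESs are separated by so few retained bases that the aligner merges them into one gap. Such a pair leaves two closely spaced TAs in the somatic sequence, one from each excision. Each of your junctions has a lone TA, with no other for at least 25 bases, so that arrangement is absent and you can use the ordinary single-deletion test.

1. Trim the poor ends of the traces and build a consensus from both strands for each product. Inspect the peaks around the junction, because the comparison depends on individual bases.
2. Realign each germline consensus locally to its somatic partner. Consider every equivalent placement of the gap, since repeated bases at the edges let the aligner slide it away from the true boundary.
3. Choose the placement that puts a TA at both ends of the germline segment.
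4. Delete from the start of the first TA up to, but not including, the second. This leaves one copy, as excision does in the cell.
5. Compare the product with the somatic consensus and accept the IES if they agree exactly. If they differ, recheck the traces and consider a PCR error or an allelic difference.
6. Record the germline coordinates, the position of the retained TA and the length, counting one TA. All three of your lengths exceed the usual Paramecium minimum of about 26 bp.

Annotate each passing insertion as one IES, and state your length convention so that others can compare their coordinates with yours. These entries describe the whole segment removed at each junction. An element nested inside it would leave no separate somatic trace, and looking for one would be a different experiment.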